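Dear student,

A yeast plate can stay bare even though its cells received an intact control plasmid. In mutants short of nuclear Pif1 helicase, a circle carrying telomere repeats can fail, probably because of those repeats. DNA repair is scored by dividing by that control's colonies, so a poor count flatters the mutant.

Lipid analysts have related trouble. They measure each lipid against an isotope-labelled copy, yet the pair's relative response can drift over days, and nobody knows why. The cases share a logic, if no known mechanism: a closely matched control can still go its own way.

Now to your plan.

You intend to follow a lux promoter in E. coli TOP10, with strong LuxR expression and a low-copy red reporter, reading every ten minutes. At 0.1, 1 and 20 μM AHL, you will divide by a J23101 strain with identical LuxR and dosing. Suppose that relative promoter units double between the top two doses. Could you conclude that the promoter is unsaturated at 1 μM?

Your J23101 strain is the intact circle, or the labelled lipid, and dose is the variable across which you trust it, as they trust theirs across genotypes or days. A saturated promoter over a halved reference would give exactly your doubling, so you couldn't.

In fact, LuxR with AHL can repress J23101, slightly at lower doses and enough at 20 μM to inflate results four- or fivefold. Lipid analysts recalibrate beside each batch, but you need the opposite, one denominator throughout. Use the LuxR-bearing reference given only solvent, and plot the dosed references separately to see how far yours falls. Claim further induction only if the test promoter still climbs against the undosed reference.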